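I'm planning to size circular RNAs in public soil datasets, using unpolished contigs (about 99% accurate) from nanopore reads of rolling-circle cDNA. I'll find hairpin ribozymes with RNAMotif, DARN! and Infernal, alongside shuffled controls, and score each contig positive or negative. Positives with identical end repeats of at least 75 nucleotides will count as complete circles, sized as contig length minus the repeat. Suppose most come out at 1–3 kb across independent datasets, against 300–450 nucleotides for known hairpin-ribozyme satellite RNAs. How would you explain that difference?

My first question is what an end repeat means in these contigs. The sizing rule comes from accurate short-read assemblies, where successive trips around a circle collapse into one copy plus a short overlap. It relies on the contig containing the circle only once.

Rolling-circle cDNA contains tandem copies, and nanopore reads preserve them. At 99% accuracy, two copies differ at roughly 2% of positions. Assuming independent errors, I estimate that two 75-nucleotide stretches match perfectly about 22% of the time, but two whole 350-nucleotide copies only about 0.1% of the time. The true, long overlap in a concatemer will therefore almost never be exact, while a short end match can still pass. Subtracting it leaves several monomers counted as one circle.

Would my checks notice? Scoring contigs as positive or negative hides repeated ribozymes, and shuffled controls only test motif specificity. Independent datasets made the same way would reproduce the artefact. It is also large enough to explain everything, since three to eight copies of a 350-nucleotide circle span about 1–3 kb.

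So I would read these as most likely concatemers of ordinary satellite-sized circles. I would align each contig against itself and measure the spacing between same-strand copies of the ribozyme, expecting a period near 300–450 nucleotides and apparent sizes at integer multiples of it. I would then report that period as the size and build a monomer consensus. Only contigs without internal periodicity, ideally backed by raw reads repeating the whole 1–3 kb unit, would support larger circles.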